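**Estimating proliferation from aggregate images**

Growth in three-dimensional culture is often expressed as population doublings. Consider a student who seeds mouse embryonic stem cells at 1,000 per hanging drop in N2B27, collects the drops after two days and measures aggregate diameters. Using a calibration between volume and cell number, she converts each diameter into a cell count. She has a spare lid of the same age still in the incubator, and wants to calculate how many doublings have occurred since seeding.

The calculation depends chiefly on how many aggregates shared the original 1,000 cells. Dividing mean cells per aggregate by 1,000 presumes that each drop made just one. Although cells behave that way in serum with LIF, or in round-bottomed wells of N2B27, hanging drops of N2B27 typically yield a mixture of larger and smaller aggregates.

The student should therefore photograph about ten intact drops on her spare lid and obtain the mean count, k. With m as the mean final cells per aggregate, including the small ones, the estimate is:

Net doublings = log₂(k × m / 1,000).

She must convert each diameter to cells before averaging, because volume rises with the cube of diameter. Omitting k lowers the answer by log₂(k). If k were four, two doublings would vanish, and a growing culture could appear stalled.

No dependable general value of k exists, as the evidence is sparse and qualitative. If her pooled count falls well below drops × k, loss or fusion may have biased m, and she should measure sizes in the intact drops instead.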